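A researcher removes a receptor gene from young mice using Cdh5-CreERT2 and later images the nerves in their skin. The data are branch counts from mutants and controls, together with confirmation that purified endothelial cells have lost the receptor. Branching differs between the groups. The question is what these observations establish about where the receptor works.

Most people would first connect the two findings and conclude that vessels instruct nerves. To see what that assumes, follow how the counts were produced.

Tamoxifen permits deletion wherever the Cdh5 promoter has supplied enough CreERT2. Deletion is permanent, so a weakly expressing cell can lose the gene as completely as a strongly expressing one. Skin perineurial cells express Cdh5, which encodes VE-cadherin, weakly but sufficiently. They also enclose nerve bundles, whose branching can change when the sheath loses a receptor.

Each mutant therefore combines endothelial and perineurial deletion, while each control has neither. An effect of either deletion, or both, could yield the same counts. Adding mice cannot separate them, and testing purified endothelium confirms only one.

The procedure follows from this. Sort on a Cre reporter and determine whether non-endothelial cells express and lose the gene. If they do, make the deletions separately. Use a driver demonstrated to spare perineurium to test vessels. Use Krt19-CreERT to test the sheath, comparing labeled nerves at matched hair cycle stages and checking the follicles it also targets. Because it reaches few sheath cells, only a positive result is persuasive. Without that separation, the conclusion stops at Cdh5-expressing cells.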